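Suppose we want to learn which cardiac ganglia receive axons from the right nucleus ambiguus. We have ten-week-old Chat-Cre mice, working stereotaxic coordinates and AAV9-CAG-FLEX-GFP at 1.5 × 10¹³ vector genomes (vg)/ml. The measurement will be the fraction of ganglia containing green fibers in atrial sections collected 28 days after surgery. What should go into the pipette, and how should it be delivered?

Dilute the stock tenfold in cold sterile PBS. The reason follows from three conditions that every scored fiber must meet.

First, the mouse must stay healthy until day 28. AAV in the ventrolateral medulla has been reported to cause abrupt toxicity around days 14–21, so maximizing the dose for brightness risks the entire measurement.

Second, the parent neuron must encounter virus. Cardiac neurons lie scattered along the nucleus, which calls for three 50 nl deposits about 300 µm apart rostrocaudally, each followed by a five-minute wait.

Third, the fiber must be detectable. Antibodies add signal without adding virus, so stain for GFP, with PGP9.5 to identify ganglia.

The resulting dose is:

vg = titer (vg/ml) × volume (nl) × 10⁻⁶ = 1.5 × 10¹² × 150 × 10⁻⁶ ≈ 2.3 × 10⁸.

The working range of 1–2 × 10¹² vg/ml cannot itself be derived. It comes from practical experience, and the mechanism of toxicity is unknown. Test your lot through day 28 with daily health checks and preset humane endpoints, and lower the dose if mice decline late.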